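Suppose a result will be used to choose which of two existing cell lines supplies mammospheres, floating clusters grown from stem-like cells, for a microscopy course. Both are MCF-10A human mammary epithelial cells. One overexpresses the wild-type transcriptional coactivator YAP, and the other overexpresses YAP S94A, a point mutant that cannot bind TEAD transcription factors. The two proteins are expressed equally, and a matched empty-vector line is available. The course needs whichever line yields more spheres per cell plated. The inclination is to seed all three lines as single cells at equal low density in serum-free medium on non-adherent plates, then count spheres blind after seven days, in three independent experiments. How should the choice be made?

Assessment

Sphere counts are usually treated as a measure of stem-like cells, which requires each sphere to grow from one founder. Floating cells can also collide and stick, and YAP could alter their adhesion. Seeding single cells at low density makes encounters rarer, although it cannot eliminate them. Any remaining merging would matter if we were estimating stem cell frequency, but we need the number of spheres available for students to examine, and the same merging would occur in the course plates.

YAP also promotes proliferation and protects detached cells from death, largely through TEAD. The wild-type line could therefore win because more founders survive, or because their clusters reach a countable size by day seven, without being any more stem-like. Following either route through, we still end up with more usable spheres per cell plated, so neither would lead us to the wrong supplier.

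We might next wonder whether S94A is truly inactive, since it retains other binding partners and could compete with endogenous YAP for them. Equal expression removes protein dose as an explanation, and the empty vector will show whether the mutant sits above or below baseline. The lines might also differ through integration sites or culture history. That would complicate a claim about TEAD, but these very lines will supply the course, so their peculiarities belong in the comparison.

That leaves counting noise. A hundred spheres carry a sampling error of about ten, and variation between days may be larger. Running the lines together in three independent experiments, scored blind, should reveal a substantial, consistent difference. If the gap is too small to resolve, choosing the runner-up is likely to cost us little.

We can be confident that this comparison measures what the course needs, so we should go ahead as planned and choose whichever of the two lines gives more spheres per cell plated across the three experiments. Wild-type YAP is the likelier winner, but the counts should decide.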